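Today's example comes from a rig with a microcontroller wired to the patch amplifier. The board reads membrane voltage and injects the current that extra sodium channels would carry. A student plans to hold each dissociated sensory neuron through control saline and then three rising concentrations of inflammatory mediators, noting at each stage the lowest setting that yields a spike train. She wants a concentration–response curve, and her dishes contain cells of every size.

Which cells should she patch? You will probably say the small ones, because many are nociceptors. But those already sit close to repetitive firing, and mediators bring large and small cells to much the same place. Her curve could look flat simply because it began near the bottom. She should take transiently firing cells wider than 30 µm, where a full response removes around half to two thirds of the required conductance. In absolute terms, that can be several times the signal.

At every concentration, she returns the membrane to −65 mV and finds rheobase afresh with two-second steps. She raises the conductance, rechecking rheobase, until that stimulus gives more than three spikes, and divides by capacitance. A fixed stimulus would measure a different property.

Then she plots the control value minus the value at each concentration. Cells that fire trains unaided score zero and stay in, which rules out log ratios.

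The size preference rests on few recordings, so she should verify it, and run saline-only cells to measure drift.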